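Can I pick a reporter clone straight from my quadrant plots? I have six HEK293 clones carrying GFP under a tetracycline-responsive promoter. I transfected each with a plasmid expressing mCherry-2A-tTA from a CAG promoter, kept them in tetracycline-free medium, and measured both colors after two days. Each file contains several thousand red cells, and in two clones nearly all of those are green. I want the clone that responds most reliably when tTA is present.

You can. Divide the double-positive count by the total red count for each clone, using untransfected and single-color controls to set gates and compensation. Compare clones over a similar range of mCherry brightness, and choose one with a high responding percentage and little GFP when untransfected. Several thousand red cells put the counting error at about one percentage point or less. Repeat the transfection to confirm your two leading candidates.

High overlap can mislead when the question is how often a delivered genome starts making its activator from a weak promoter, as with Tas in foamy virus infection. A marker linked to that activator hides the silent genomes, which can be the majority, so an independently driven marker is needed to count them.

Your tTA comes from the strong constitutive CAG promoter, and you are asking how cells respond once they have it. The linked mCherry identifies precisely those cells. You can therefore take the high overlap at face value and expand the better of the two clones.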